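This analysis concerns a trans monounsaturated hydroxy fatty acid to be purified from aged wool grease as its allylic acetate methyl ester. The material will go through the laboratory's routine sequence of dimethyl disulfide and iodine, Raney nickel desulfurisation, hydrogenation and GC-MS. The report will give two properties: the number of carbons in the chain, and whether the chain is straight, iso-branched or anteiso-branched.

The saturated methyl ester will be identified by ordinary comparison with standards.

Allylic acetates need special handling when sulfur derivatives are used to find the original double bond. Certain trans monounsaturated ones give mainly a pair of isomeric methylthio thioethers after four days at room temperature. That pair defines only a three-carbon unit, so a separate portion has to be hydrogenated to place the oxygen and deduce the bond.

This report, however, covers only chain length and branching. Both thioethers have the carbon skeleton of their parent, as do any bis or tris products. Removing the sulfur and saturating the chain erases the difference between the thioethers without moving a methyl branch.

Carbon number will be taken from the molecular ion of the saturated, unsubstituted ester. Branching will be assigned from its retention and fragmentation alongside straight, iso and anteiso standards on the same column. A reagent blank will reveal any background fatty acids. The whole sample will therefore go through the routine sequence as a single portion.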